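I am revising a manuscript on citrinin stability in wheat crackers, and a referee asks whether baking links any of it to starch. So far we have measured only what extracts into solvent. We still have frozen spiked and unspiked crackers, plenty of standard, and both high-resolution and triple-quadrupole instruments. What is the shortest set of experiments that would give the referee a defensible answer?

Make a reference digest from citrinin heated with real starch, then look for its products in your crackers. Skip the customary methyl glucoside model, in which citrinin can vanish without detectable conjugates and falsely suggest that nothing binds.

For the reference, dry 200 µg citrinin onto 100 mg moistened soluble starch and bake uncapped (140 °C, 60 minutes). Follow with 2 mL water and 100 µL heat-stable α-amylase (95 °C, 30 minutes), then clean up with acetonitrile. Process starch and citrinin separately as controls.

At high resolution, locate m/z 369.1544, which is protonated citrinin plus glucose minus water and CO₂, and its homologue at 531.2072. Searching only for the intact ester would probably miss the reaction. Build your triple-quadrupole transitions from the 369 peaks.

Next, digest 1 g of each cracker in 4 mL acetate buffer (50 mM, pH 4.9) with 200 µL amylase under the same conditions, followed by 1 mg amyloglucosidase overnight at 55 °C. Expect weak signals, and measure free citrinin and decarboxycitrinin too. Tell the referee that the structures are provisional and that calibration against citrinin probably underestimates the conjugates.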